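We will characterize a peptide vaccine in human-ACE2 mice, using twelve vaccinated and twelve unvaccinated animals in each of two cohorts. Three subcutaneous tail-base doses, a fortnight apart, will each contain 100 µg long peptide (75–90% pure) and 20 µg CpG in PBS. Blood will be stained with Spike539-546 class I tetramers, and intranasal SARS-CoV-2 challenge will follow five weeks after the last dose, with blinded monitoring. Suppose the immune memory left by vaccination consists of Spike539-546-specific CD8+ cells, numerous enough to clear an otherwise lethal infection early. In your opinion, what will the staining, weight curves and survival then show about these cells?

Let's start with what lights up. The tetramer binds T-cell receptors recognising Spike539-546 on H-2Kb, so we need the usual H-2b background, as in C57BL/6 human-ACE2 mice. Could sticky cells, or cells primed by peptide impurities, imitate that signal? Nonspecific staining should be small and also appear in controls, while cells specific for an unrelated impurity would not bind this tetramer. Without the intended memory, both groups would stain near background.

Weight and survival respond to disease, whatever prevents it. A long peptide could induce helper cells or antibodies, and we might credit their work to CD8+ cells. They would have to protect substantially by themselves to mislead us, though, and we have supposed that the memory consists of the CD8+ cells. Help during priming would not alter that reading. CpG could also give innate protection, but that fades over days to a couple of weeks, making rescue from a lethal airway infection five weeks after a tail-base injection unlikely. Without protective memory, both groups should sicken alike.

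We therefore expect a clear tetramer-positive CD8+ population in vaccinated blood, expanding with boosts and persisting after contraction, with controls at background before challenge. Vaccinated mice will still become infected and may lose a little weight, but most or all should recover and survive. Controls should lose weight progressively and mostly reach humane endpoints at roughly six to nine days. Those results would correctly reflect protection by these cells, although demonstrating their necessity independently of our supposition would take CD8 depletion.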